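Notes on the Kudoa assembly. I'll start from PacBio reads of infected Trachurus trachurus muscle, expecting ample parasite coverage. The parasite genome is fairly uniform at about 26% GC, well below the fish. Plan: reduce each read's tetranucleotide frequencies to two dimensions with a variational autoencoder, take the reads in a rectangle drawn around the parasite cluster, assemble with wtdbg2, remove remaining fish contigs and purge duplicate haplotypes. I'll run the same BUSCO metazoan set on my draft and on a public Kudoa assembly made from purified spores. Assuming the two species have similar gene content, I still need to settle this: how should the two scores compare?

The rectangle could exclude parasite reads of unusual composition. To lower the BUSCO score, though, it would have to remove gene-bearing regions across whole read lengths. Each PacBio read averages over many kilobases, smoothing out differences between exons and intergenic DNA, and this genome is fairly uniform and far from the fish in GC. Its reads should therefore cluster tightly. The likely outliers are rDNA, simple repeats and mitochondrial sequence, which contribute essentially nothing to BUSCO. Ample coverage will absorb scattered losses at the cluster's edge, so binning should cost few genes.

Myxozoans have reduced, highly divergent genomes, so many metazoan BUSCOs will be absent or unrecognisable in both assemblies. The spore assembly is therefore the useful benchmark. With fish contigs removed and haplotypes purged, my duplicated fraction should be small.

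The two completeness scores should be similar, both far below those of a typical animal and with largely the same genes missing. Small differences either way would reflect contiguity, base accuracy and species divergence.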